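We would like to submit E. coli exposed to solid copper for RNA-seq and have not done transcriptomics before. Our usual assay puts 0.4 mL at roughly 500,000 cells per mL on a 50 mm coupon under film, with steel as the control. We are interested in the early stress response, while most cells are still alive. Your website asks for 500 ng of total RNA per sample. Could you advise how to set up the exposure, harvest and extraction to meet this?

You will need about 500 times more cells per sample. Your current inoculum contains 200,000 cells, or roughly 5 to 20 ng of RNA before losses, so we suggest aiming for 10^8. Killing of E. coli under film on solid copper can stay much the same at this higher density, so try a denser suspension before using more coupons.

- Wash mid-log cells, resuspend at 2.5 × 10^8 per mL in your assay medium, and apply 0.4 mL under film. Prepare four independent cultures, each split between copper and time-matched steel.
- Repeat your kill curve with these cells at both densities side by side, as the effect of density varies between labs. Growth method may matter more: if you normally use cells from agar, liquid-grown ones can be harder to kill. Try 2, 5, 10 and 20 minutes, and choose a time with at least 80% survival.
- Harvest by lifting the film and immediately rinsing both surfaces with two volumes of RNAprotect Bacteria Reagent. Collect, vortex, leave for five minutes, pellet and freeze at −80 °C. Mark the tube, as the pellet may be invisible.
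- Extract using lysozyme, proteinase K and a column kit with DNase treatment, eluting in 30 µL. Include EDTA during lysozyme digestion to limit copper-driven RNA damage.
- Quantify by fluorometry and aim for a RIN of at least 7. Request bacterial rRNA depletion and about 10 million stranded reads per sample.

Please trial one copper and one steel extraction first. If yield is low, pool two or three coupons per replicate. If only the copper RNA is degraded, shorten the exposure. Should your original density be essential, ask us about pooling with a low-input library preparation.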